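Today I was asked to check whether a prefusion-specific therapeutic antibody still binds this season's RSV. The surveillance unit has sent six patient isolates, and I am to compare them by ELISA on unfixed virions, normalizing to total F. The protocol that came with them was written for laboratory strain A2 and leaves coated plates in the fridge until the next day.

Weak binding could be my own doing. Unlike typical laboratory strains, many patient isolates fare worse at 4 °C than at 20 °C. A day's chilling can strip much of the prefusion signal from a sensitive isolate without changing total F, so normalizing would leave something that resembles resistance.

I will try coating for an hour or two at 20 °C and run the plates at once. Evidence for plate-bound virus is lacking, so each isolate earns refrigeration only by keeping its prefusion signal, relative to fresh material, through the entire intended hold.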